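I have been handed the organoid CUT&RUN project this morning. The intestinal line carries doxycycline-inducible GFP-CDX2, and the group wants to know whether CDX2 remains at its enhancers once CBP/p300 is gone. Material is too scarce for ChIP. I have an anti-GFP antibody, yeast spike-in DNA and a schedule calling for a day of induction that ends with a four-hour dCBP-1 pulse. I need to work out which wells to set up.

Normally I would dose every well identically and trust the yeast reads, but neither step equalises CDX2. The pulse could push transgene expression up, and in CUT&RUN, as in ChIP, excess protein could disguise looser binding. The precedent is only one cell line, so my first wells go to a quantitative nuclear GFP blot, with and without the pulse. If those disagree, I will try graded doxycycline doses under degrader and pick the one giving control-level CDX2. I will map at those doses and blot sister wells to confirm.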